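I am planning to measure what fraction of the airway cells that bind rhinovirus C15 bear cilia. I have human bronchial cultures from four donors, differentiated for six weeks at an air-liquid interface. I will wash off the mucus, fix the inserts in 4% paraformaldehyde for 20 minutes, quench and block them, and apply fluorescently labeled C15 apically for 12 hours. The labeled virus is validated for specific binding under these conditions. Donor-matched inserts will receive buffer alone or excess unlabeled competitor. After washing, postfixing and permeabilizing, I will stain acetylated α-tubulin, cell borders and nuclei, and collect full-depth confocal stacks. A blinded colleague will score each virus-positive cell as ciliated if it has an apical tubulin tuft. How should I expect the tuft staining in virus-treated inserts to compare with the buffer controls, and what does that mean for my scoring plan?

Rhinovirus C can damage ciliated cells and cause them to be shed from a living epithelium, and twelve hours would be long enough for an infection to get under way. If that happened here, cells could bind virus, lose their tufts and be scored as nonciliated, though labs differ on whether infection strips tufts this way. Your cultures, however, are fixed before they meet the virus. They cannot internalize it, support its replication, resorb their cilia or deacetylate their tubulin. Any wear from the long incubation and washes should affect the buffer inserts equally.

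Could bound virus hide the tuft from the antibody? Its receptor, CDHR3, is exposed on the cell surface, so the particles should sit outside the membrane. The acetylated lysine lies inside the microtubules of the axoneme, which you make accessible by permeabilizing afterward. The two probes do not compete for a site, and a coating of 30 nm particles is unlikely to seal off a whole tuft of detergent-treated cilia. Postfixing should also hold the virus where it bound, so there is little reason to expect it to wash away or settle on neighboring cells during staining.

That leaves the assignment of signal to cells. Cilia can lean over a neighbor, and acetylated tubulin also occurs in the cytoplasm, but full-depth stacks with cell borders let your colleague trace an apical tuft to its owner. Removing mucus reduces trapped virus, and the competitor inserts will show how much signal is nonspecific. Bleed-through from the virus label could imitate a tuft, although well-separated fluorophores and ordinary sequential acquisition make that a small concern.

I would expect the tufts in virus-treated inserts to match the buffer controls in frequency, shape and brightness, within the usual variation between inserts from one donor. I am quite confident of this because fixation comes first. A virus-positive cell without a tuft can therefore be counted as nonciliated, with no correction for virus-induced loss. Keep the scoring plan as it is, and report the fraction for each of your four donors.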